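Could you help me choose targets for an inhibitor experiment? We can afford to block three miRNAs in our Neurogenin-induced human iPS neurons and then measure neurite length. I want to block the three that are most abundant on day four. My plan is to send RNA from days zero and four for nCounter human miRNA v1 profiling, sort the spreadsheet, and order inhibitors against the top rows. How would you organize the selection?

A counting panel can leave an abundant miRNA at background, so the top of your spreadsheet need not be the top of the cell's pool. Your kit is known to miss miR-124 in one iPS line during the first days of this induction. The cause is unknown, yet qPCR puts that miRNA at something like four-fifths of the neuronal profile. You could buy three inhibitors and leave the leading candidate untouched, and verifying those three would give no warning.

1. Before shipping, keep part of every RNA sample. Write down the miRNAs you expect in stem cells and neurons, including miR-124.

2. Look each one up in the probe list and raw counts. Those that are unlisted or near background need qPCR. This is the step most likely to change your order.

3. Assay them in the retained RNA alongside at least two anchors that are clearly measurable on both platforms. Start with miR-302a and miR-96, and include reactions without reverse transcriptase. Accept a miRNA found only by qPCR as present.

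4. Scale the counts to the positive controls. Check the day-zero to day-four changes of detected miRNAs against ΔΔCq, with 5S rRNA as the reference. A match supports the direction and size of changes, but cannot confirm relative abundance.

5. In each sample, convert through each anchor: target counts ≈ anchor counts × 2^(anchor Cq − target Cq). This is a practical approximation that assumes near-doubling and similar responses among assays and anchor probes.

6. Enter the mean as a qPCR-derived estimate, record the range between anchors, and recalculate the total, shares and order.

7. Your purchase depends on rank, and unequal responses could raise or lower the estimate. Run synthetic RNA dilution curves for target and anchors, repeat the conversion with the calibrated ratios, and see whether each anchor alone selects the same three.

Order the inhibitors from that completed, calibrated ranking.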